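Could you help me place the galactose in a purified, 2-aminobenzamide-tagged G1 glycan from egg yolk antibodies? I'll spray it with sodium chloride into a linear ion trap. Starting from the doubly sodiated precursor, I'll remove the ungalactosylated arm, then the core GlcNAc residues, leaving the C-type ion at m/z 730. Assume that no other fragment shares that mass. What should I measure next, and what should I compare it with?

Use the ordinary linkage references. The 1→6 pattern of this kind of glycan shifts toward the 90 Da loss when the 3-arm is the final piece removed. Your final cut removes the core, and your ion has its mass to itself, so the usual reading applies.

Prepare 50 µM glycan and 50 µM NaCl in equal volumes of water and methanol for nanospray. Follow your planned sequence, and isolate m/z 730 with a 1 u window. Fragment it in helium at 30–40% normalized collision energy, with activation Q at 0.25 for 30 ms.

Measure the peaks at m/z 670, 640 and 610, which correspond to losing 60, 90 and 120 Da. A ratio near 5:3.5:1, allowing ±1 on the middle term and ±0.5 on the last, means that the remaining arm is linked 1→6. A 640 peak at least five times as tall as each of the others means 1→3. The remaining arm carries your galactose, so report 6-G1 for the first pattern or 3-G1 for the second.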